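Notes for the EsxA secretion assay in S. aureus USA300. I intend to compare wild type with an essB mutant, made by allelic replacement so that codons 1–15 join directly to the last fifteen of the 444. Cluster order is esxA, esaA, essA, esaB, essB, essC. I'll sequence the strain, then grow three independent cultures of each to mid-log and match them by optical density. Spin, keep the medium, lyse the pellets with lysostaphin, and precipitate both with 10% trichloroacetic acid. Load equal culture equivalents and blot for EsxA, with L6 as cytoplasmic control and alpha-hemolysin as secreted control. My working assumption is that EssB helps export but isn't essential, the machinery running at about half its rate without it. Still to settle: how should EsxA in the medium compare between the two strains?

EsxA in the medium accumulates as cells grow and export it. With similar growth and equal culture equivalents loaded, the signal should roughly track export rate.

Could the deletion also reduce expression of essC, directly downstream, and exaggerate the defect? That would need something like a frameshift, an inserted cassette or loss of the essC ribosome-binding site. This allele removes 414 codons in frame, inserts nothing and keeps the last 45 bases of essB, preserving the region where that site should lie. Sequencing will confirm the junction. Polarity is therefore unlikely, and esxA itself is upstream and intact.

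L6 should stay in the cell fraction, showing that lysis is negligible, and alpha-hemolysin should be similar in both media. Cellular EsxA should be unchanged or somewhat higher in the mutant. Quantify all three cultures within the blot's linear range.

On the working assumption, the mutant's medium should show a clear EsxA band at roughly half the wild-type intensity.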